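Equal bands on a blot are easily read as equal activity. Yet cells engineered to make the transporter SLC7A11 tend to import less cystine than cells that naturally contain as much. The added protein probably has to compete with other transporters for the partner that escorts them to the membrane.

Similarly, an overexpressed, permanently active receptor can lower a phosphorylation signal in developing fly wings, probably by taking a partner from the native receptor that produces it. In both cases, a protein's presence doesn't guarantee its share of something scarce.

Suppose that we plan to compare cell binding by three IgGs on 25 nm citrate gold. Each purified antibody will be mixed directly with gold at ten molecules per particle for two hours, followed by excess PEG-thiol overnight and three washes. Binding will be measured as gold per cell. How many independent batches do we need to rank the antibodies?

Before counting batches, notice that two ingredients need the same limited surface. A plentiful, tightly binding latecomer can take sites from a loosely held occupant. Here gold corresponds to the scarce partner, and PEG-thiol to the rival protein. All three preparations could end up nearly free of antibody, and replication would merely strengthen the false conclusion that all three antibodies bind poorly.

Adsorbed antibody can become undetectable after overnight backfilling and washing, probably through displacement, even when added first and below saturation. Laboratories differ on this, so begin with a pilot. React each IgG with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at 2.5 linkers per antibody, overnight at pH 8.6 and 4 °C. This sulfur-terminated tether should retain about half the input. Coat gold with linked and unmodified antibody in parallel, strip the washed particles with DTT and hot SDS, and quantify the protein on a gel. Then choose the replicate number from the variation in binding among batches with confirmed loading.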